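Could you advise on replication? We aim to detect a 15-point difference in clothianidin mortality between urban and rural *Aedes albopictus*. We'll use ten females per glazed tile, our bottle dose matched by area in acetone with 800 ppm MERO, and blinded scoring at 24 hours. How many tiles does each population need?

That depends on baseline mortality, which you are importing from a different assay. When a compound relies on an additive, its effect may not follow it into a new format, and a power calculation inherits the error.

Insecticides in plain acetone move from bottles to tiles roughly by area, but in *Anopheles stephensi* those needing MERO can be 10 to 200 times weaker, for reasons not yet understood. If your species behaves similarly, both populations will sit near zero mortality and look alike however many tiles you use.

Run a pilot with susceptible *albopictus* before counting replicates. Set MERO first, as clothianidin is much more responsive to it on tiles: try 2000 ppm, with MERO-only controls. Cover 500 to about 0.006 mg/m² in fivefold steps, with bottles for comparison. Choose a dose giving substantial kill, repeat it on independently coated batches, and calculate your tile number from that mortality and the variation between batches.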